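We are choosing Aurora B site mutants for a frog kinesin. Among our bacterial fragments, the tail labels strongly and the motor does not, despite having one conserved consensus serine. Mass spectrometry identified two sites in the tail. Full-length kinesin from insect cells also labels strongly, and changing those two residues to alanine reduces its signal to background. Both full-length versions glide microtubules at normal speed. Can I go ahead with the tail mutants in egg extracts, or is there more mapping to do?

Go ahead with the tail mutants. A blank motor fragment calls for shorter, nested pieces when bacterial misfolding could have hidden its sites and no better substrate has been tested. Your full-length proteins move microtubules, so the kinase has already met a folded, working motor, and the two tail substitutions remove all detectable labeling. Cutting up that motor could simply expose a normally buried serine. Deplete the endogenous kinesin, add back wild-type, alanine and glutamate versions at matched levels, and check that the native protein carries the tail phosphates in extract.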